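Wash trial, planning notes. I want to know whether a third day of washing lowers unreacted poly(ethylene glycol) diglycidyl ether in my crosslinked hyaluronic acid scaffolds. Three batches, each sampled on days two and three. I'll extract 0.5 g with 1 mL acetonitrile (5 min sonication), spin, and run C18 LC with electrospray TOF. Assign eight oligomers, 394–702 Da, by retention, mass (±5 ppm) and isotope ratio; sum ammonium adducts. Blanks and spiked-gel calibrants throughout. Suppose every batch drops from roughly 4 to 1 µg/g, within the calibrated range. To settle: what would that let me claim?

Follow a free PEGDE molecule through that third day. It can diffuse into the wash, react with the hyaluronic acid or have an epoxide opened by water. In a cool, near-neutral wash, both reactions are slow compared with diffusion out of a small scaffold, so leaving is its likeliest fate. A warm or still alkaline gel would destroy more, but that too would be a real loss of intact crosslinker.

If it stays, it next meets acetonitrile, which shrinks the network around it. Could it be trapped more than a freshly spiked molecule? Somewhat, but it is small, soluble and has little affinity for the polymer. To mimic your result, recovery would have to fall fourfold between days in every batch of essentially the same gel. Five minutes of sonication, a spin and some hours in neutral aqueous acetonitrile should also leave its epoxides largely intact.

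On the column, could a hydrolysed neighbour pass for it? Each ring opening adds 18 Da, while the oligomers are spaced by 44 Da, so those ammonium adducts fall far outside 5 ppm. The diol would have to lose water in the source, keep its ammonium and coelute despite being more polar, which makes appreciable interference unlikely.

You could claim that the third day of washing lowered extractable, intact PEGDE, measured as those eight oligomers, by about 75%, from roughly 4 to 1 µg/g, in all three batches. That answers your question, though the figure does not cover half-hydrolysed molecules or epoxides tethered to the network.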